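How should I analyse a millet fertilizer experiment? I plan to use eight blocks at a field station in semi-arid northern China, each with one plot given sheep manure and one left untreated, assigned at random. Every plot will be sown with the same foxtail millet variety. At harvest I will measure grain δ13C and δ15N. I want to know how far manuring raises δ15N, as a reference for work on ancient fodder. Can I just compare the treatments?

Yes, compare them directly.

Extra work is needed when two groups of animals get different shares of their nitrogen from C4 plants. In your region, wild annual C4 herbs average roughly 2‰ higher in leaf δ15N than biennial and perennial C3 herbs, so eating more weeds can raise both isotopes and resemble eating manured millet. Results vary between labs, so someone comparing such herds should check the local offset and subtract it, scaled by the difference in C4 nitrogen share.

You, however, are measuring the same crop in every plot. Whatever being a C4 plant or an annual does to its δ15N is present on both sides of the comparison. There is no changing mixture of C3 and C4 plants to account for.

1. Collect ripe grain from several plants in the interior of each plot, at the same stage of maturity. Pool it into one sample per plot.

2. Clean, dry and grind all the samples in the same way.

3. Run them in mixed order with calibrated reference materials and some duplicates, so that instrument drift cannot line up with treatment. Load enough grain to give a good nitrogen signal.

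4. Within each block, subtract the untreated plot's δ15N from the manured plot's δ15N. This gives eight differences, and those are your replicates.

5. Calculate their mean and standard deviation, s. The 95% confidence interval is the mean ± 2.365 × s / √8, using the t value for seven degrees of freedom.

6. Summarize δ13C in the same way, and record the manure application rate alongside both results.

If the δ15N interval lies above zero, report the mean difference as the enrichment caused by manuring at that rate. If it spans zero, report the estimate and interval as showing no clear enrichment. In either case, use the difference as it stands, with no C3–C4 adjustment.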